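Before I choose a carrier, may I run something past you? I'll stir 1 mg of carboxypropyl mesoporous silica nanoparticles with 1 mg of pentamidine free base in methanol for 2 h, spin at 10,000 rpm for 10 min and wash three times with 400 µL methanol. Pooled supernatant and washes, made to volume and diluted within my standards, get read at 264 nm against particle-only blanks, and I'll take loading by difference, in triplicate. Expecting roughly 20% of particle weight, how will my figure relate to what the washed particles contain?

Let's follow the 1 mg of pentamidine. During stirring, the basic amidines take protons from the carboxyl groups and bind as ion pairs. Your expected 0.2 mg is about 0.6 µmol, needing roughly 0.6 to 1.2 mmol of acid per gram of silica, which is plausible. Two hours in room-temperature methanol should cause little degradation, and provided the drug dissolves fully at the start, no free solid will pellet and masquerade as loading.

At the spin, we have drug on the particles, in the supernatant and in liquid trapped within the pellet. Could washing strip some off and leave our figure too high? It will remove loosely held drug, but we pool the washes, so that drug is counted as unbound. Three 400 µL washes of a pellet holding a few microlitres leave negligible carryover. Silica also sediments readily in methanol, and any stray fines would need to be a sizeable share of the carrier to matter.

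Next we ask what goes missing without being on the particles, since all of that gets credited as loading. We expect to recover about 0.8 mg, so each 1% lost to walls or transfers adds 8 µg, moving 20% to 20.8%. We would need to lose around 50 µg to read 25%, which is unlikely with careful transfers from a good solvent. Making to volume takes care of evaporation.

Finally, at the cuvette, amidine absorbance depends somewhat on protonation. However, the carrier's acid groups stay with the pellet, and samples and standards diluted in the same solvent should be in much the same state.

Your figure should therefore match what the washed particles contain, to within roughly two or three percentage points, and is suitable for choosing a carrier. Just state the basis: 0.2 mg per mg of bare carrier is 20%, or 16.7% of the loaded powder.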